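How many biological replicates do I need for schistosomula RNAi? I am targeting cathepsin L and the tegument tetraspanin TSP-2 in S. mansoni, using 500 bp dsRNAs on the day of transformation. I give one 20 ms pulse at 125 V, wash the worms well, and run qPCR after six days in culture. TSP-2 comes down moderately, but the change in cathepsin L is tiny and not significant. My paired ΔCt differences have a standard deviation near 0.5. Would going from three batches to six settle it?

Six batches are unlikely to help until you stop washing the dsRNA away. In newly transformed worms, most knockdown comes from the days spent soaking in it. The gut takes it in almost at once, which is the probable, though unproven, explanation.

With your procedure, expect 0–15% knockdown of a gut protease and around 50% of a tegument gene. Soaking should bring both above 75%. Electroporation protocols can hide this, because tipping a cuvette's 30 µg into 1 ml of medium also supplies a complete soak. Look for that detail before borrowing anyone's effect size.

1. Leave out the pulse. Incubate approximately 400 worms in 1 ml with 30 µg/ml dsRNA for six days. Stay at or below 90 µg/ml, since extra dsRNA brings no gain and eventually becomes toxic.
2. Grow them in Basch Medium 169 with 5% serum, as survival in RPMI is poor.
3. Pilot each gene. For any later targets outside the gut and tegument, allow for only 40–75% knockdown.
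4. Check delivery yourself, because this advice rests largely on one lab's work and others have had mixed outcomes. Compare soaking, pulsing then soaking, pulsing then washing, and pulsing before dsRNA is added, each with its own irrelevant dsRNA. Repeat that check if you move to siRNA, older worms or another pulse setting.
5. Convert the pilot's fractional knockdown k into cycles with d = −log2(1 − k). You need about 8(s/d)² + 2 independent batches for 80% power at two-sided 5% significance. With your s of 0.5, a 15% drop needs almost forty, while a 75% drop needs three or four.
6. Amplify a region outside the dsRNA, since template DNA can survive DNase and conceal the drop. Measure untargeted transcripts and protease activity too, as silenced worms may look perfectly normal.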